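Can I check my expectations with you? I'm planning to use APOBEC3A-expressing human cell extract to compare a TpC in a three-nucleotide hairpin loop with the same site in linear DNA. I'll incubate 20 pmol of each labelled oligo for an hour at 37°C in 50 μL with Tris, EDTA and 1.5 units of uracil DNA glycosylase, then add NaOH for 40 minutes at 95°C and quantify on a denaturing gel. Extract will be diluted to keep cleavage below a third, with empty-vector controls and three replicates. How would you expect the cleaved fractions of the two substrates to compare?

I'd expect the hairpin to be cleaved considerably more than the linear oligo, roughly several-fold to tenfold or more, assuming a stable stem and the C at the 3′ end of the loop. If the hairpin reaches about 30%, the linear substrate might sit at a few percent to 10%.

The reason is that APOBEC3A binds single-stranded DNA in a tight U shape, with the target C flipped into the active site and the preceding T in its own pocket. A three-nucleotide loop already holds the TpC in much that shape, whereas a linear strand has to be bent into it.

What I'd pause over is whether cleavage faithfully reports deamination, because uracil DNA glycosylase can work more slowly on uracil in a tight loop. If that step were limiting, it would undercount the hairpin product. But a typical unit releases about 60 pmol of uracil per minute, so 1.5 units has a nominal capacity of roughly 5,000 pmol over the hour, and you'll be making less than 7 pmol. That leaves a margin of several hundredfold, so even considerably slower excision from the loop shouldn't hide the preference. Forty minutes in NaOH at 95°C will then melt the stem and break the abasic sites in both substrates.

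The rest of the setup suits the comparison. The EDTA suppresses magnesium-dependent nucleases, while the glycosylase needs no metal and APOBEC3A holds its zinc tightly enough to stay active. Keeping cleavage below a third also stops the hairpin reaction from plateauing while the linear one catches up.

So use the same extract dilution for both, calculate product over total lane signal, and subtract the matching empty-vector value, which should be near zero. You should see a strong hairpin product band beside a faint linear one in all three replicates.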